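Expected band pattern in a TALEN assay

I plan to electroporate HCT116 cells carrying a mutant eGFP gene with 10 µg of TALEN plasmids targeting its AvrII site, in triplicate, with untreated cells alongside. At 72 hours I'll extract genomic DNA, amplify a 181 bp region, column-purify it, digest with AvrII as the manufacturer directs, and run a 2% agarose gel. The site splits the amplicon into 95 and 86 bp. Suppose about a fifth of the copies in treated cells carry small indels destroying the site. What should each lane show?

Intact copies yield 95 and 86 bp fragments, which will usually merge on 2% agarose. Copies lacking the site stay near 181 bp, since small indels barely alter migration.

Incomplete digestion could mimic editing. Roughly 200 ng of amplicon holds 1.7 pmol of sites, far more per microgram than the DNA used to define enzyme units, so overloading deserves attention. However, both samples are column-purified PCR products, free of cellular methylation and nearly all carryover. At equal input, any nonspecific resistance should affect both lanes, so the untreated lane would reveal it. A treatment-specific failure of 20% is implausible.

PCR saturation matters more for intensity. In late cycles, strands can reanneal with each other faster than they are copied, forming mutant/wild-type heteroduplexes that generally resist AvrII. With fully random pairing, only 0.8 × 0.8, or 64%, remains cleavable. The resistant fraction therefore lies between about 20% and 36%, which changes quantification but not the basic pattern.

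Untreated lanes should show one broad band near 90 bp, with little or nothing at 181 bp. Treated lanes should show the same dominant band plus a clear band near 181 bp, possibly with slightly slower heteroduplexes, holding roughly a fifth to a third of the signal. The upper end is likelier after a plateaued PCR, so estimating the indel frequency calls for stopping in the exponential phase or sequencing the amplicon.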